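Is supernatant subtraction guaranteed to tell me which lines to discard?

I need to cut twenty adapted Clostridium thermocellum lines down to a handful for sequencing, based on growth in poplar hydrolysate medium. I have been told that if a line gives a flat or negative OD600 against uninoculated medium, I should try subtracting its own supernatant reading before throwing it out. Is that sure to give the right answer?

No. It follows from standard photometry, but is untested in this system and counts pelleted precipitate as cells. It is still the first thing to try. C. thermocellum can pale poplar hydrolysate medium enough to read below the blank, going by negative readings and observed fading, with the color itself unmeasured. For flat lines, compare culture and blank supernatants, spun away from air and read promptly. For lighter supernatants or negative traces, track whole sample minus its own supernatant, both against water. Keep every line whose rise is confirmed by cell counts on your sequencing shortlist.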